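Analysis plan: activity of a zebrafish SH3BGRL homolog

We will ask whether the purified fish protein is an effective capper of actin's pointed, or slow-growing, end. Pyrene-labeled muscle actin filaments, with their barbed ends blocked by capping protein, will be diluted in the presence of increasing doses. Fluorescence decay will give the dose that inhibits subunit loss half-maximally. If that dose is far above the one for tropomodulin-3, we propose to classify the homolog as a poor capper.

Measure pointed-end growth before classifying the homolog. On purified skeletal muscle actin, human SH3BGRL and SH3BGRL-3 inhibit growth at roughly 100 to 250 times lower concentrations than they need to slow shrinkage, whereas tropomodulin-3 shows no gap. Should the fish protein share this behavior, decay curves would hide a potent inhibitor.

Add pyrene-labeled monomers to barbed-end-capped seeds with the homolog at zero, 1/100, 1/10 and 1 times its half-maximal depolymerization dose. Compare initial slopes, using tropomodulin-3 as a positive control. If low doses inhibit strongly, titrate both proteins in both assays and report each midpoint by assay.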